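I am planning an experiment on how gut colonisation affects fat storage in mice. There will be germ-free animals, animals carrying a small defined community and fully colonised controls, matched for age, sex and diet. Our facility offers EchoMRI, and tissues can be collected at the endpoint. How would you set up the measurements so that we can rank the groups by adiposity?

Base the ranking on weighed fat depots. One colleague records body mass and takes out the full caecum for weighing. Another, who sees neither caeca nor group labels, excises and weighs interscapular brown, inguinal white and visceral white fat using agreed landmarks. Analyse each depot separately.

The caecum grows as colonisation falls, and EchoMRI erratically mistakes germ-free caecal contents for fat, so even absolute fat mass could misorder your groups. A corrected body weight cannot repair that signal. Scanning carcasses after caecum removal brings its own artefact, pushing fat values upwards in fully colonised animals.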